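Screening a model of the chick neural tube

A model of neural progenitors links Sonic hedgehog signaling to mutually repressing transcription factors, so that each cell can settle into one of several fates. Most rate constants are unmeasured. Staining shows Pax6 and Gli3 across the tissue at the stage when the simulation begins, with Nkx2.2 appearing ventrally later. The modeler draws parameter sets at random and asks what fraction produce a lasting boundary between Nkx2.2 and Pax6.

Give Pax6 and Gli3 their starting levels before running the tissue. For each parameter set, isolate their equations in one cell without Hedgehog or Nkx2.2, set the derivatives to zero, and solve with a root finder from several guesses. Assign the solution wherever staining shows them present. If they start at zero, their targets can switch on before repression builds, locking cells into wrong fates under otherwise workable parameters. Such transients can hide most successes, although the loss depends on the model. Measure it by running both starts on identical draws.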